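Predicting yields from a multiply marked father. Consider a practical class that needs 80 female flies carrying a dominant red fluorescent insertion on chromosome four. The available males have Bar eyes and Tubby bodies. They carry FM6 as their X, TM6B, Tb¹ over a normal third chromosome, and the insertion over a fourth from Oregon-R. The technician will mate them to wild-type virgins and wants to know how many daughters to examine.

Bar and Tubby together call for a look at the genotype. When both are carried by FM7-A, the balancer is an X;4 translocation, with its essential X tip and rDNA attached to an unmarked fourth. Its males cannot live without that fourth and so cannot be homozygous for another. Daughters that inherit a marked fourth in its place may be scarce, which makes Mendelian predictions unsafe.

Here, however, Tubby belongs to TM6B on the third chromosome. The X balancer is FM6, and both fourths are accounted for. Neither fourth supplies anything that the X lacks, so ordinary segregation applies.

Every regular daughter receives FM6 from her father, and half receive the insertion. Divide the number wanted by that fraction: 80/0.5 = 160 daughters. Examining about 200 leaves room for chance and modest differences in viability. If the class also needs its flies free of TM6B, the fraction becomes one quarter and the expected requirement is 320 daughters. The technician can set up the cross as proposed.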